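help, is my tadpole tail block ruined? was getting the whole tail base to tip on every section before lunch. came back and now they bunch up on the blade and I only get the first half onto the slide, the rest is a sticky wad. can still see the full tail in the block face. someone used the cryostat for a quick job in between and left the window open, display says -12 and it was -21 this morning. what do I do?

Your block is almost certainly fine. At -12 the OCT is too soft, so sections bunch and stick.

- Stop cutting, close the window and check the setpoint is -21, since they may have changed it.
- Leave the block clamped to keep its alignment. Once the chamber is cold, allow another 15 to 20 minutes for block and blade to catch up.
- Clear any sticky OCT and frost from the blade and anti-roll plate.
- Back the block off, approach slowly and test a section.

If it still bunches when cold, use a fresh, chilled blade and reset the anti-roll plate. If the temperature isn't falling within half an hour, check for a defrost cycle and move the block to dry ice, marking its orientation first.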